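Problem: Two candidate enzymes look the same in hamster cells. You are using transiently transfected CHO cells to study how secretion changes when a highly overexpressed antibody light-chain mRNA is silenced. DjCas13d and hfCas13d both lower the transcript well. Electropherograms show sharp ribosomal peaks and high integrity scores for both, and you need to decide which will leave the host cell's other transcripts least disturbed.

Likely cause: Ribosomal peaks do not report collateral cleavage consistently across orthologs. DjCas13d can alter hundreds of genes behind a perfect trace. Even if another guide reveals fragments with hfCas13d, keep that enzyme in contention, because it is usually the cleaner one. Blotting for Cas13 self-depletion will not reliably break the tie.

Remedy: Give the enzymes a bystander you can measure.

1. Express each from the same vector with an mCherry cassette that no guide recognizes.
2. Transfect quadruplicate wells with light-chain or non-targeting spacers, paired with the appropriate direct repeat.
3. After 48 hours, measure knockdown and image at one exposure.
4. Calculate (targeting signal − background)/(non-targeting signal − background) separately for each enzyme.
5. Where knockdown is comparable, prefer the value closest to one. Test the enzyme-by-guide interaction by two-way ANOVA.
6. Blot a common tag in non-targeting wells. If the worse enzyme is more plentiful, dilute its plasmid with filler DNA and repeat.

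Caution: The evidence covers only a little human and mouse cell work. Confirm an important CHO decision with triplicate RNA-seq against each enzyme's own control.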